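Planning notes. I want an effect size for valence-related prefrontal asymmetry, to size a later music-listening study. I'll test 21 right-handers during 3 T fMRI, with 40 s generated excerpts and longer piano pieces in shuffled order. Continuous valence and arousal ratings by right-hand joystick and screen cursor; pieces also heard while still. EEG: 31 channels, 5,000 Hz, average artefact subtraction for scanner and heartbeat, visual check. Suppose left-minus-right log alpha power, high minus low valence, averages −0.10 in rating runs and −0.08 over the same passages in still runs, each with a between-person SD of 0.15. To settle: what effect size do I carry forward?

Dividing mean by SD gives me two candidates, 0.67 from the rating runs and 0.53 from the still runs. Both have the expected sign, since less alpha on the left is conventionally read as greater left activation with positive valence.

My first worry is the joystick. Right-hand movement suppresses alpha-band rhythms over left sensorimotor cortex, and this can spread to frontal electrodes. If I get more movement during pleasant passages, I could get this sign without any emotional asymmetry. But the effect should then largely vanish when people hear the same passages while still, and four-fifths of it remains. The 0.02 difference could be movement or noise, and using the still runs sidesteps it.

Then I wonder about heartbeat artefact, whose residue can reach the alpha band after subtraction. A fixed left–right imbalance cancels in my high-minus-low contrast. To create the effect, the residue would have to change with valence, unequally between hemispheres and consistently across people, enough to shift the power ratio by about 8% if these are natural logs. That seems less likely than its simply adding noise, which would make my estimate somewhat conservative for a study outside the scanner.

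The larger limitation is precision. With 21 people, the 95% interval around −0.08 runs from about −0.15 to −0.01, or roughly 0.1 to 1.0 in standardised terms. That calls for a margin in planning, but doesn't change my best estimate.

I'll carry forward the still-run result, a difference of −0.08 with an SD of 0.15, giving a paired effect size of about 0.53. For 80% power at two-sided 0.05, that means about 30 participants, assuming similar music and a similar amount of data per person. If I can afford it, I'll recruit about 50, which covers a true effect of 0.4.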